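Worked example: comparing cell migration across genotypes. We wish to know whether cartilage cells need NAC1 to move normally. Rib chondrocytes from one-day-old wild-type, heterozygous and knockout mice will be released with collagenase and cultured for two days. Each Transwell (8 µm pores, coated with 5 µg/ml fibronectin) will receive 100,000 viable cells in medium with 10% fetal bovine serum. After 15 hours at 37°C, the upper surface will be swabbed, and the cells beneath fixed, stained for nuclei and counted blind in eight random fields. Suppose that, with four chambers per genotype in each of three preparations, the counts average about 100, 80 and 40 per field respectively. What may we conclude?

The obvious reading is that NAC1 supports chondrocyte migration. Equal numbers of viable cells were loaded, yet heterozygotes gave about 80% and knockouts about 40% of the wild-type count.

Cells can divide in 10% serum, however, so we should ask whether faster wild-type proliferation could produce the same pattern. The gap between wild type and knockout is 2.5-fold, which amounts to about 1.3 extra doublings. To achieve that in 15 hours, wild-type cells would have to double roughly every 11 hours while knockout cells did not divide at all.

Primary chondrocytes typically take roughly a day or longer to double, and freshly replated cells spend some time attaching. Even with a generous 24-hour doubling time, no lag and complete arrest of the knockout, division would give only about a 1.5-fold difference. A more realistic contrast, such as doubling times of 24 and 36 hours, gives about 1.15-fold. Proliferation could therefore shift the size of the effect a little, but it cannot plausibly account for it.

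The first reading holds. Chondrocytes need NAC1 to migrate normally across a fibronectin-coated membrane, and its loss reduces the number recovered beneath by about 60%. The smaller drop in heterozygotes suggests that the effect depends on gene dose.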